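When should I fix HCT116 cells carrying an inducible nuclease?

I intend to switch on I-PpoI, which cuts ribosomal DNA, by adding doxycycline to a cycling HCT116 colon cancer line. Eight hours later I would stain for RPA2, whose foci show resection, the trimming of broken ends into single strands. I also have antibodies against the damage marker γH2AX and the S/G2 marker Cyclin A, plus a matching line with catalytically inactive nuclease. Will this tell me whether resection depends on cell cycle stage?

**Best answer:** Most people would start as you have, with one generous incubation to get bright foci. That can conceal a stage difference. In U2OS and RPE-1 cells given I-PpoI as mRNA, resection stays largely within S/G2 for 2 hours, then starts showing in G1 by about 4 hours, particularly in RPE-1. That schedule isn't established for HCT116 or doxycycline induction, but if your G1 cells also join in, an 8-hour sample could make the stages look alike.

1. From one induction, fix coverslips at 0, 1, 2, 4 and 6 hours, plus your planned 8. Treat the inactive line identically.
2. Stain for RPA2, γH2AX and Cyclin A. Score damage and RPA in and around nucleoli, where ribosomal DNA lies.
3. Count RPA foci per damaged cell separately for Cyclin A-positive and Cyclin A-negative cells. Take each group's background from the inactive line.
4. Find the earliest time when both groups are damaged and either has RPA above background. If there is none, improve induction or sample a little later.
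5. Compare that time with 8 hours. If the gap between groups shrinks, use the early sample and describe late G1 signal separately. If it holds, 8 hours is adequate. If both groups are equally positive from the first, look earlier before dismissing a stage effect.
6. Confirm that the foci reflect resection by depleting the resection factor CtIP. Include any late G1 foci in this test.

**Follow-up:** Does anyone actually know why the G1 cells turn positive later?

**Reply:** The cause is unsettled. Continued cutting might leave persistent breaks that even G1 cells eventually resect, or G1 cells might just resect slowly. An early sample works under either explanation, so run the series and base your comparison on its first informative time.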